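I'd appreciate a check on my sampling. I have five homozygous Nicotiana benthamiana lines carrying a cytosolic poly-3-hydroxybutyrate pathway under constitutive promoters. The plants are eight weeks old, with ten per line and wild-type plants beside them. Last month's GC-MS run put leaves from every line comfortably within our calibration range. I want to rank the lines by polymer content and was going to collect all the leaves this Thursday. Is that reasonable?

Polymer in a leaf is the running total of what its enzymes have made. After agroinfiltration, that total can still be undetectable at days 3–5, which is why transient cytosolic tests use another infiltration on day 5 and a day-13 harvest. Your lines carry the pathway stably, have had weeks to accumulate polymer and already give quantifiable amounts. Go ahead on Thursday. Take leaves of matching age, weigh and freeze them, run them alongside wild type and pure polymer standards, and compare content per gram with each plant as a replicate.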